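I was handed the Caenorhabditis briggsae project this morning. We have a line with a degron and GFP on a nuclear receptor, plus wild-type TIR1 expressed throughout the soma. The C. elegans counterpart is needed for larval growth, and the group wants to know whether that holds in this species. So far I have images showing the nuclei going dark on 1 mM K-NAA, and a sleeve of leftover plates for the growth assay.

What could I conclude if the larvae grew up on those plates? Very little. In C. elegans, IAA and K-NAA can give different outcomes for one target, even arrest versus none. Either may be stronger, and GFP loss does not predict which, perhaps because the cells we image are not the ones responsible for arrest. I could mistake my choice of auxin for a species difference. The evidence covers few proteins and does not extend to briggsae, so I need to compare the two myself.

First, I will pour four kinds of plate: 4 mM IAA, its ethanol control, 4 mM K-NAA, and plain medium. Diluting a 400 mM IAA stock a hundredfold means the control needs 1% ethanol. I will skip the leftovers, since with IAA, at least, 1 mM can miss a phenotype. If plates run short, I can start with one auxin, provided any weak or negative result goes onto the other.

Second, the TIR1-only parent goes on all four to check toxicity. A known arresting line would show that the plates work, but could not tell me which auxin suits this receptor.

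Third, I will follow at least 100 synchronized animals per condition, noting stage and percent arrest daily. Continuing to day four will separate slow larvae from stopped ones. I will also inspect adult gonads, because reaching adulthood can conceal defects.

Fourth, I will check GFP in several tissues on each auxin, waiting at least two hours because some TIR1 constructs act slowly.

If arrest repeats on either auxin and the controls are healthy, the receptor is required, whatever happens on the other. I will write "no requirement detected" only if both give normal development and verified depletion. Lingering or unmeasurable GFP leaves a negative unresolved. Even invisible traces of protein might suffice, so I want a null allele before claiming that the species differ.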